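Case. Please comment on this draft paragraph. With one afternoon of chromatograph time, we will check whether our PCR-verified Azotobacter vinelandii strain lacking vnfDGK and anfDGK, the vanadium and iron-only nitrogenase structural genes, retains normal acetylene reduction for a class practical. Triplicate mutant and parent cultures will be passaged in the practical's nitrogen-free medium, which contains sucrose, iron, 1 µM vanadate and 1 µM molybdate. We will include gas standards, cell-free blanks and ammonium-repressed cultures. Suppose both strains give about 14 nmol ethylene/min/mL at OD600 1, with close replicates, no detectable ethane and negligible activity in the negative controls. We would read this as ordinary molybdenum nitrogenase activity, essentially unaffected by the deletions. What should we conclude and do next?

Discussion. I need to work out what separates this mutant from its parent in this particular medium. It lacks two alternative nitrogenases, which matters directly only if the parent would be using them. Vanadate is present, so could the parent be running the vanadium enzyme? I know from the biology of Azotobacter vinelandii that micromolar molybdate represses both alternative systems, even with vanadium available. Both strains should therefore depend on molybdenum nitrogenase.

Could passaging exhaust the molybdenum and lift that repression? Each transfer supplies a fresh 1 µM, which should be ample at this density. The absence of ethane agrees, since the alternative enzymes characteristically make some from acetylene. A small contribution could fall below detection, but that would hardly explain matching activity in a strain lacking both sets of structural genes.

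The deletions might also bring effects on neighbouring genes, or an unrelated mutation acquired during construction. Yet any such change that substantially harmed nitrogen fixation here should lower the mutant's rate, and it does not. Passaging could conceivably select a compensating mutation, but I see little pressure for one when the deleted systems are already switched off.

Could the agreement be imposed by the assay? This organism respires vigorously, so oxygen supply can limit activity in a sealed vial. Still, 14 nmol per minute per mL at this density strikes me as a healthy rate, and the purpose is to establish normal performance for a practical. Ethylene contaminating the acetylene would appear in the blanks, while the inactive ammonium-grown cultures tie the signal to nitrogenase. Comparing at equal optical density handles biomass adequately, as I have no reason to expect altered cell size.

I am confident that the draft's reading is sound. The mutant retains essentially normal acetylene reduction, attributable to molybdenum nitrogenase, in this medium. I would run the afternoon as written and, given those results, use the strain for the class.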